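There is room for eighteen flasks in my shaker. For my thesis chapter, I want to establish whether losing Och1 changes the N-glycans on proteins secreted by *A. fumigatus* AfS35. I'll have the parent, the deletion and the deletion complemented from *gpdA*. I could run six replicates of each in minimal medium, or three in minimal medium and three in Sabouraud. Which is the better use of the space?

Six replicates would only make a misleading match look convincing. In minimal medium, neither parent nor deletion shows the Och1-dependent glycans, while in Sabouraud the parent does. The *gpdA* strain should show some even in minimal medium, but that tells me about strong expression, and my chapter concerns native levels.

I'll equalise secreted protein and process unused broth as a blank, then look for parental peaks that the deletion and blank lack and complementation restores. Nine flasks get Sabouraud and nine get minimal medium, for three days at 37 °C.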